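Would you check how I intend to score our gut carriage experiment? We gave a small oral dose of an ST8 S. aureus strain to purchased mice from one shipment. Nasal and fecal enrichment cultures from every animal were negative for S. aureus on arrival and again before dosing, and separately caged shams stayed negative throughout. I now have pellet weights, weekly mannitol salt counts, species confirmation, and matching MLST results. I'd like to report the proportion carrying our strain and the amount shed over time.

Your measurements support that report, and I would proceed with the standard analysis.

A matching sequence type can mislead when animals enter an experiment already colonized. Their own S. aureus may also be ST8, so cultures can stay positive even though the administered strain never settles. You tested every animal in this shipment twice, at both sites, and found none. The shams provide a further check on carriage that screening might have missed. It is therefore reasonable to attribute the new growth to your dose without additional typing.

For each week, divide the number of mice with confirmed S. aureus by the number of dosed mice sampled. Calculate the CFU in each fecal suspension from the count, dilution, and volumes, then divide by pellet mass to obtain CFU per gram. Plot individual trajectories on a log scale, marking samples below the detection limit. Account for cage and repeated sampling in any statistical model.

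Include the negative baseline and sham cultures in your paper, and repeat that screening when you order more animals.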